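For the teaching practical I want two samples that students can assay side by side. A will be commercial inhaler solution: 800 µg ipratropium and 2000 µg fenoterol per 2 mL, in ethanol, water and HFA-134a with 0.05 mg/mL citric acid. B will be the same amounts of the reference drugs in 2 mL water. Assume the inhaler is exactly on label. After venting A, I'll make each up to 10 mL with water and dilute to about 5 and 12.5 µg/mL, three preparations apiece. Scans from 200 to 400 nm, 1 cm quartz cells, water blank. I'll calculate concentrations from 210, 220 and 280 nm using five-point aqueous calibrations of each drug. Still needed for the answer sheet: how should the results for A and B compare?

I'll follow the drugs out of the canister first. Venting removes HFA-134a and perhaps some ethanol, but both drugs are nonvolatile salts and stay behind. They could escape as spray or remain on the walls, though a 5% loss would mean losing the equivalent of 100 µL of the original solution. Slow venting of a chilled container, followed by rinsing into the flask, should keep losses well below that. Both salts dissolve readily at the resulting 80 and 200 µg/mL.

A further 16-fold dilution gives 5 and 12.5 µg/mL. What travels with them in A? Citric acid absorbs at 210 nm, where ipratropium is measured, but its 100 µg ends up at only about 0.6 µg/mL. I estimate roughly 0.001 absorbance units, against something like 0.1 for ipratropium, so the bias is around 1%. Ethanol ends up at about 1% or less and absorbs very little at these wavelengths.

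Could the acid change the spectra instead? A few micromolar citric acid lowers the pH slightly, but fenoterol's phenols are already essentially un-ionised in ordinary purified water, and ipratropium is permanently charged. The aqueous calibrations should suit both samples.

For the answer sheet, I'd say that A and B should agree within experimental error, both giving about 5 µg/mL ipratropium and 12.5 µg/mL fenoterol. That corresponds to 800 and 2000 µg per original 2 mL, or about 100% of label. Ipratropium will scatter more in both, because it is obtained after removing the larger fenoterol signal.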